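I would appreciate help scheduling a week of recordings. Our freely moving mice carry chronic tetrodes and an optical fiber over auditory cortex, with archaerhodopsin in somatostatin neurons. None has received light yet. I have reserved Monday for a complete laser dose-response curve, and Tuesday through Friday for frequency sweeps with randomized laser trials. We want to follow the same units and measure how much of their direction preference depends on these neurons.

Change Monday's plan, because it could compromise the whole week. Removing too much inhibition can destabilize cortex, erase sound responses, and leave bursting that does not reverse. Randomized trials would then all sample an altered circuit, in which somatostatin cells might have little left to shape.

1. Before switching on the laser, save spontaneous rates, burstiness, and responses to reference sounds.
2. In silence, step brief pulses up from very low power. Stop as soon as population firing clearly rises. An increase of 25–100%, calculated as 100 × (on − off)/off, is a starting guide that needs rechecking for your opsin.
3. Use that mouse's setting for its sweeps.
4. Repeat the laser-free measurements after calibration and at the end of each day. If they shift persistently, treat unchanged tuning as unresolved.

Avoid borrowing a milliwatt value, since fairly bright light can produce only moderate suppression with archaerhodopsin. The lasting disruption is an unquantified halorhodopsin observation, and experience varies among labs, so let step 4 tell you how your own mice fared.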